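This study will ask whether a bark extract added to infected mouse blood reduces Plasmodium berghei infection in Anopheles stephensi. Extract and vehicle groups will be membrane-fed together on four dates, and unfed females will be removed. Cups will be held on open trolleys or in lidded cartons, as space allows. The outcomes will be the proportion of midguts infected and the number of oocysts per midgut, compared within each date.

Both arms will share identical lighting and containers before, during and after feeding, and these will be logged for every cup. Dark enclosure across those stages raises infection frequency and oocyst counts in Anopheles coluzzii membrane-fed Plasmodium falciparum, despite equal feeding times and no detectable difference in meal size. That effect is not established for our species, but we will not assume they are exempt. Any date on which one arm was covered and the other uncovered will be reported as confounded, and the extract's effect will be estimated from identically housed cups only.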